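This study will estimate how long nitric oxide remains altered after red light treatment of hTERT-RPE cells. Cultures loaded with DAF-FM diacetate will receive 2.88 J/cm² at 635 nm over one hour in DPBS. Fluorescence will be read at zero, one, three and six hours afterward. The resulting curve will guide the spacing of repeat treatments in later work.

The curve's direction depends on fuel: pyruvate supports an immediate rise, plain DPBS gives no detectable response, and succinate produces a dip lasting hours. Omitting pyruvate also lowers baseline fluorescence severalfold, for reasons still unresolved. At each time, we will therefore report raw values and 100 × (exposed − covered)/covered, using foil-covered wells from the same buffer and plate. Any alternative fuel will be run beside pyruvate with its own covered wells and analyzed separately. The primary duration estimate will come from DPBS containing 8 mM sodium pyruvate.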